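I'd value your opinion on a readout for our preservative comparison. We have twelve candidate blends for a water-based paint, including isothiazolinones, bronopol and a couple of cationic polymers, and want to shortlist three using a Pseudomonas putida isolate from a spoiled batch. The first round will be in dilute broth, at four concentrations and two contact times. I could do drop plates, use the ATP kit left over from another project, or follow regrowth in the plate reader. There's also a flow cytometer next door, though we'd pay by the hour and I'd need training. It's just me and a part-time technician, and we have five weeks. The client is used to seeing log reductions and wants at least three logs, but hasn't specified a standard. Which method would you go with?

I'd use drop plates. They give the log reductions your client expects, P. putida is countable in about a day, and the workload fits. You have 96 conditions, or 288 samples plus controls over three independent runs.

1. Set up exposures in 96-well plates at about 10⁷ CFU/mL, six blends per session, with untreated controls at time zero and both contact times. Polypropylene helps limit loss of cationic polymers.
2. Bracket the suppliers' recommended doses and allow long contact times, such as 4 and 24 hours. Isothiazolinones and bronopol act slowly, so short exposures would favor the polymers.
3. Transfer 20 µL into 180 µL of neutralizer. Dey-Engley broth is a sensible start, but check that a small inoculum recovers within twofold of the control in neutralizer alone and with each blend at its highest dose. Carryover can otherwise look like killing.
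4. Dilute tenfold with a multichannel and spot triplicate 10 µL drops on well-dried tryptic soy agar. Incubate at 28 to 30 °C, count before colonies merge, and recheck at 48 hours for injured survivors.
5. Calculate reductions from the starting count. A three-log kill leaves about ten colonies per drop of neutralized sample, so spread 100 µL for borderline cases. Report blanks against the detection limit.

Use week one for neutralizer checks and a pilot, weeks two and three for the screen, and week four to test the best five or six in unpreserved paint, where pH and binding can change the ranking. That leaves a week for repeats. The final three will still need a longer, repeated challenge in paint.

Plate reader regrowth is a useful prescreen if plating proves too much, but injury and residual preservative both lengthen the lag and exaggerate kill. I'd skip ATP, which can track viability poorly after biocide treatment. Flow cytometry is better for studying membrane damage and wouldn't repay the training here.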